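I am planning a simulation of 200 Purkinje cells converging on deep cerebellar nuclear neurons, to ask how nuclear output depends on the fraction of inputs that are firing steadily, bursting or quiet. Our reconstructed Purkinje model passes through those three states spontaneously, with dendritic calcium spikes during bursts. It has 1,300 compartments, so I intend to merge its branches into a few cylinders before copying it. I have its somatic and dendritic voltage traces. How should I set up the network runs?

First make sure the small cell still has all three states. Merging branches shortens the dendrite, and correcting membrane area does not restore the separation between the somatic and dendritic spike generators. Expect an overly short Purkinje model to skip tonic firing, which would leave your nuclear neurons receiving only bursts and pauses. Extra dendritic load is unlikely to help, so put the distance back.

1. Retain the soma. Merge the branches into three cylinders in series, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, using its branches' radii and lengths.
2. Connect this chain to the soma through a coupling cylinder carrying the dendritic channels and passive properties. Start at 400 µm long and 3 µm in diameter. Use smooth-dendrite capacitance for the coupler and its neighbor, and spiny-dendrite capacitance for the outer two.
3. Calculate C as original dendritic area over reduced dendritic area, coupler included. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C.
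4. Spend most of your effort tuning the coupler at your own axial resistivity, recalculating C each time. Lengthen it if bursts begin immediately. If bursts vanish, search both longer and shorter, since either extreme can remove them.
5. If you model extracellular potassium accumulation, divide its rate coefficient by C, then adjust it to match tonic duration. Multiplying by C would cut that phase short.
6. Compare with your saved traces, requiring no calcium spikes during tonic firing and one per burst. If the sodium-potassium pump drives the cycle, progressively blocking it should bring continuous bursting and then depolarization block in both models.

This recipe rests on qualitative agreement with one hand-tuned model, and the coupler is not anatomical, so also compare responses to any synaptic inputs you will use. Then copy the cell, stagger the cycle phases to vary the fraction in each state, and measure nuclear output.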